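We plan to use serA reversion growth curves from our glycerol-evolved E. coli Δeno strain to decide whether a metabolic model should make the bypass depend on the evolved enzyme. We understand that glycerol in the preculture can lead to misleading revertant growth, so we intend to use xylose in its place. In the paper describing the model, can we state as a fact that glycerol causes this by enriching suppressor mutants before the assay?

After preculture on glycerol plus succinate, some revertant cultures of this strain stay flat while others grow and carry new serA mutations. The paper can say that plainly, and can also say that xylose plus succinate prevents this escape for at least five days. Enrichment before the assay is the likely explanation, but growth curves and endpoint sequences do not establish when the mutants multiplied.

The modeling decision does not depend on settling that mechanism. We will grow about eight independent revertant precultures and parent controls on xylose plus succinate, wash them, and track each separately on glycerol for five days or longer. Wells with added succinate will confirm viability. Any revertant growing on glycerol alone will have all of serA sequenced before its curve informs the model. Parent growth alongside viable, nongrowing revertants will justify making the bypass depend on the evolved allele.

We will word the methods sentence as follows: "Glycerol was omitted from precultures to prevent revertant escape, which probably arises because it favors suppressor mutants before the assay begins."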